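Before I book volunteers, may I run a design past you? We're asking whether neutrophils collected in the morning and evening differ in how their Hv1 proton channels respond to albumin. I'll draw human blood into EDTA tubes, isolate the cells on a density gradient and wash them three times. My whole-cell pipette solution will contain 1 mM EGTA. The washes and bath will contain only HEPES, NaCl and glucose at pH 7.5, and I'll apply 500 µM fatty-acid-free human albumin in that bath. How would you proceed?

I would run it as you describe. Metal chelators become a concern when they surround the cell during the recording. With human Hv1 in HEK293T cells, for instance, 1 mM external EGTA makes the channel open about 40 mV more negative and hides the response to albumin. Your bath contains no chelator. The anticoagulant leaves with the washes, and neutrophils do respond to albumin with EGTA in the pipette.

Once a cell's currents are steady, collect a family of depolarizing steps, apply albumin and collect the same family again. Measure the reversal potential, Vrev, and turn the current I at each voltage V into conductance with G = I/(V − Vrev). Fit Boltzmann curves and take the change in half-activation voltage as that cell's response.

Average the cells from each blood draw, then compare morning with evening within each volunteer, since cells from one person are not independent replicates. Keep the delay between collection and recording similar at both times of day. Go ahead and book your volunteers with these solutions.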